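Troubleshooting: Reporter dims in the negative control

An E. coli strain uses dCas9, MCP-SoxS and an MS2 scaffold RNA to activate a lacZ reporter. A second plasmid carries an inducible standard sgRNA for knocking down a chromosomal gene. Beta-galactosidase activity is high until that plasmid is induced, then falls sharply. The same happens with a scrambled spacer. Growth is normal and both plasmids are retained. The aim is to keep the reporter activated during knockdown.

Likely cause: The sgRNA is taking dCas9 from the activating RNA. Loading requires no DNA target, so scrambled guides compete too, and trying another spacer is unlikely to help.

Fix: Replace the sgRNA backbone with the activator's own MS2 scaffold in both the knockdown and control constructs. Direct the knockdown guide downstream of its gene's promoter, where it blocks transcription despite recruiting SoxS. Make sure MCP-SoxS is sufficient for both RNAs, and use moderate induction from a tight promoter, since equal scaffolds can still exhaust dCas9.

Partial remedies: Trimming four bases from the sgRNA spacer can relieve this indirect interference, but does not restore activation when both guides regulate one gene. Raising dCas9 risks toxicity.

Verification: Assay lacZ and the knockdown target with both guides off, each on and both on. Repeat using the rebuilt scrambled guide, whose induction should no longer affect lacZ. If it does, lower expression while keeping adequate knockdown. Do not skip this test, because the binding advantage is inferred and not every lab sees the interference.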